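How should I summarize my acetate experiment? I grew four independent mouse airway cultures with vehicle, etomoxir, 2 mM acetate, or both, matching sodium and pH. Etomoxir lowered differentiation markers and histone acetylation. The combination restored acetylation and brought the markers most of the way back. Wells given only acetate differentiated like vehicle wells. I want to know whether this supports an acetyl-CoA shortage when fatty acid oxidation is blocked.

A rescue can be read normally when the supplement leaves differentiation intact and reaches the pool of interest. Trouble comes when acetate or citrate is suppressive in its own right, as can happen in airway cells at 5 mM despite pH matching, perhaps through feedback on oxidation. Your acetate wells matched vehicle, and the recovered acetylation indicates delivery, so go ahead with the ordinary analysis.

For each marker, take mean log expression and calculate (combination − etomoxir)/(vehicle − etomoxir). Zero means no recovery and one means full recovery. Plot all four conditions, and show the spread across independent cultures. Responses vary among labs, so use that plot to check that yours agree with one another. You can report that the result supports an acetyl-CoA shortage, with no need for further titration.

If you later ask whether restricting cytosolic supply is enough to cause the defect, target SLC25A1 or ATP citrate lyase. That reduces ciliation in some hands, and a null would need confirmed depletion and a try with knockdown or BMS-303141.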